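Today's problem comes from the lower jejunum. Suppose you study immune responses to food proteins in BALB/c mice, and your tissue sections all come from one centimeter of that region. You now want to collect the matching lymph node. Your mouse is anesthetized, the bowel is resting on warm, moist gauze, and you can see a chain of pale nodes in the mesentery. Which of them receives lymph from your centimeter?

You will inject something visible and follow it, and the bottle you pick largely decides the answer. Pick black Chinese calligraphy ink. It stays where you put it, yet enough enters the lymphatics to mark the node within seconds.

Why not Evans blue or Chicago blue? At 2%, they drain within minutes, but they also spread along the gut, vessels and nodes, so your centimeter seems to drain more widely than it does. Why not India ink or graphite? They leave a neat black spot with no visible drainage, even after a perfect injection. Containing carbon is not enough. Particle size, clumping or binder might explain the difference, but that is untested.

Begin by trying your ink in the ileum of a pilot mouse. The AMI brand is known to work. Use it as supplied, because no best dilution is established. You want a compact deposit, with a dark vessel and node within a minute.

In your mapping mouse, expose the nodes and start the camera before injecting. Slide a 29G needle in horizontally, bevel up, and deliver 10 µl. A little pocket under the serosa tells you that you have avoided the lumen. Follow the vessel to its node and take a photograph at one minute. If good pockets give no drainage, change the ink before you doubt your hands.

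Counting the four small-intestinal nodes from the proximal end, expect the lower jejunum to drain to the third and fourth. To confirm this, inject fluorescent antigen at the same site in other mice and run flow cytometry after 24 hours. Labeled dendritic cells should appear only in the mapped nodes. Give each node its own tube, since pooling can dilute the signal about fourfold.

Remember that this ranking is qualitative and covers one brand of each ink in this tissue. Smaller dye doses or another India ink might work, which is one more reason to test your bottle.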